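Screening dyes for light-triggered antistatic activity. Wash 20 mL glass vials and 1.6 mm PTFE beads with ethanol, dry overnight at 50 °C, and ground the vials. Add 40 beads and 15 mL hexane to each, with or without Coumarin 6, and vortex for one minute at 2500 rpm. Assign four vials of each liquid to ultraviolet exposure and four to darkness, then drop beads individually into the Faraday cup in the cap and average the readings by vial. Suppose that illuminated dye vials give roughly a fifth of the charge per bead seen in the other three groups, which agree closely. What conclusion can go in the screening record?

The four groups separate the effects of dye, light and their combination. Illuminated hexane matches dark hexane, so the lamp does not appreciably discharge the beads through the glass, solvent or PTFE alone. Dark dye solution also matches, so Coumarin 6 does not appreciably suppress charging merely by coating the beads or making the liquid more conductive. The reduction requires both dye and illumination.

One possible concern is that only the dye solution absorbs much of the light, so it could warm more than the controls. However, PTFE retains charge well at temperatures far above ambient, and hexane remains an excellent insulator when slightly warmed. Heating by a few degrees at most, a rough expectation for an ordinary ultraviolet lamp, is an implausible cause of an 80% loss.

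Another is that the cup reads the net charge of each bead together with any adhering liquid. Carryover of neutral dye adds no charge and also occurs in the dark dye group. If illumination creates carriers that collect on the bead and compensate its charge, that is itself antistatic activity. This limits what can be said about the mechanism without undermining the screening result.

The record can list Coumarin 6 as a positive hit for light-triggered antistatic activity on PTFE beads in hexane. Ultraviolet exposure with dye lowered net charge per bead by about 80%, with four vials per group, while neither dye nor ultraviolet alone had an appreciable effect. The entry should give the dye concentration, wavelength and exposure time, and leave the molecular mechanism open.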